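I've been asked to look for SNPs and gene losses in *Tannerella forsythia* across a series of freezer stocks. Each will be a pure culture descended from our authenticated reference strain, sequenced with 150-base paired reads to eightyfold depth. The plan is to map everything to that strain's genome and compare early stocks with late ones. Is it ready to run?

Thin coverage can fake a deletion, but eightyfold is ample. What gives me pause is following change over time through one reference, because a shift in which organisms supply the reads can pass for evolution.

That requires a second organism. Ancient calculus often provides one, *Candidatus* Tannerella abscondita, which maps to *T. forsythia*, lacks prtH and forsylisin, and suggests a gain of virulence that never occurred. There I would need assembly and average nucleotide identity before choosing a reference.

These stocks, though, are pure descendants of one known strain. No relative is present to contribute reads, and identity is already settled. I'll map to the parent genome, call variants and deletions with our normal filters, and compare the stocks as planned.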